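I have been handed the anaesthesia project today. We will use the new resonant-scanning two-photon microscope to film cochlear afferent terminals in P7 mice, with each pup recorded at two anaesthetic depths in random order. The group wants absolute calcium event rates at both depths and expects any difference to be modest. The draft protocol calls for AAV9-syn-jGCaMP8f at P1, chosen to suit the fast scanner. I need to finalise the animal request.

My first thought was that using each pup as its own control would cancel any labelling problem. But pairing cannot return events I never detect. These terminals are minute, neonatal virus probably leaves them short of indicator, and scanning faster creates no extra photons. I could end up with a tenth or so of the transgenic count, comparing zeros with zeros.

If we only wanted to know whether activity vanishes, identically injected animals might do. We want absolute rates and a subtle shift, so I will request Snap25-GCaMP6s. NeuroD1-Cre with Cre-dependent GCaMP6f is my fallback. I can accept slower kinetics, since I am counting transients and making no claims about single spikes.

I will record the same terminals for at least five minutes per depth, accept ΔF/F0 peaks over two standard deviations and 200 ms wide at half maximum, and divide by time.

The case against the virus is slender, and its cause is unconfirmed. I will plot rate against brightness and noise regardless, because my transgenics could hide events too.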